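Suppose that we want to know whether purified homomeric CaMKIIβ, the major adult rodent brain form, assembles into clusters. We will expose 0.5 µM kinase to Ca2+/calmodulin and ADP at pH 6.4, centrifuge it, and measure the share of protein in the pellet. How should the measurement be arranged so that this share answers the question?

Let f be the fraction of kinase that clusters, c the fraction of clustered kinase that a spin recovers, and b the fraction of free kinase that pellets. The induced pellet fraction is then P = fc + (1 − f)b. If the control has no clusters and the same b, subtracting it leaves f(c − b).

A difference near zero therefore means either that little clusters or that the spin hardly separates clusters from free kinase. A CaMKIIα control cannot decide this, since its c need not equal β's.

Force matters in practice. Induction barely raises the β pellet at 16,000 × g, which is adequate for α, but raises it clearly at 100,000 × g. Slower-sedimenting clusters are a possible reason, though induction might also raise b.

Because b depends on force too, controls must share the spin. Pre-clear the stock (100,000 × g, 45 min, 4 °C) and induce for 5 min at room temperature. Prepare controls without inducers, containing 50 mM EGTA at pH 7.4 and pH 6.4. Spin everything at 100,000 × g for 30 min at 4 °C, immunoblot both fractions, and judge β against those controls.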